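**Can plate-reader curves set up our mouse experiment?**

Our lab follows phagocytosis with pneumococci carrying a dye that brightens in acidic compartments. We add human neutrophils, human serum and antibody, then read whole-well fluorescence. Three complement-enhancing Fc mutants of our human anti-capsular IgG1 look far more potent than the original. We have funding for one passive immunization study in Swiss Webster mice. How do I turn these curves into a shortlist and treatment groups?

**Best answer:** You need curves in Swiss Webster serum too. Whatever the detector, human complement can make a wild-type IgG1 look almost useless even though it supports phagocytosis in mouse serum and protects mice. Your present curves may overstate what the mutations will gain you.

1. Make 2.5% serum from that stock part of the main screen. It works with human neutrophils, so increase it only if a positive control is barely above background.
2. Run 2.5% pooled human serum depleted of IgG and IgM in parallel. Recheck finalists in 5% normal human serum, which contains natural antibodies.
3. Verify that the parent and mutants bind equally, and prepare twofold dilutions starting near 8 µg/mL.
4. Opsonize labeled bacteria, ideally your challenge strain, for 20 minutes at 37°C. Add one neutrophil per ten bacteria and shake for 30 minutes. Read your pH-sensitive dye live, then fix samples to confirm internalization by confocal microscopy.
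5. Give each serum its own controls: no antibody, irrelevant IgG1, and every candidate with heat-inactivated serum (56°C, 30 minutes). Complement-dependent signal should vanish with heating.
6. For each serum, calculate advantage = wild-type concentration ÷ mutant concentration at equal uptake. Report a lower bound if the wild type never gets there. Retain raw fluorescence, because scaling to the wild type conceals its change between sera.
7. Shortlist from the mouse curves and judge clinical promise from the human ones, preferring antibodies active in both. A smaller advantage in mouse serum means planning for a smaller effect in animals.
8. Include the parent at the mutant's dose and about threefold above it. Follow bacteremia and survival, since early lung counts may miss differences. Analyze each sex separately, as males may be less well protected.

The evidence covers only one antibody family in one inbred strain, and it points to a narrower gap with the mutant still ahead. Mouse serum is not a validated guide to protective dose, so those parent groups are your check.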